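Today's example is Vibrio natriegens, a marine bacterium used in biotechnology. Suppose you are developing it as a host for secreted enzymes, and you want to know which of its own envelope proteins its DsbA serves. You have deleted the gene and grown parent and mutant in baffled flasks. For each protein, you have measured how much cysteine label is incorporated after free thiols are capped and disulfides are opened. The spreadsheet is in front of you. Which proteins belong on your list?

You can't finish that list from flasks alone. Your measurement tells you whether a disulfide has formed, whatever formed it. With plenty of oxygen, some substrates oxidize without DsbA faster than growth supplies new reduced copies, so the mutant looks nearly normal. Shaking both strains equally won't help.

So take the oxygen away. Inoculate each strain thinly into a suitably salty, buffered glucose medium, fill screw-cap tubes to the very top, and seal them. Keep a pair of flasks going too. Follow growth in spare tubes, and while the cells are still growing, open the harvest tubes and quench at once in cold trichloroacetic acid, 10% final.

Now label as before, scale to abundant cytoplasmic proteins, and divide the parent's label per protein by the mutant's, separately for tubes and flasks. Reproducible ratios of 1.5 or more give you candidates.

Remember that we are borrowing from limited evidence in E. coli. Check whether a likely substrate loses more label in your sealed mutant. And a protein that needs DsbA in the tube may manage without it in air.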